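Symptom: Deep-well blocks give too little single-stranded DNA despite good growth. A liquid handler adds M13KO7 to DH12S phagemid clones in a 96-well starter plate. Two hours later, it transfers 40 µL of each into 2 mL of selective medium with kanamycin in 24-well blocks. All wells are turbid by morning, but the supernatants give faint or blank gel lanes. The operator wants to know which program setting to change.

Move helper addition to the harvest block, and remove every dilution that follows it. In this system, output depends on how many cells the helper originally infects. The present transfer carries over few of those cells, and their descendants can fill a well while releasing almost no phagemid. Production may fade with division, but that explanation is unproven.

Grow uninfected clones in the full 2 mL of 2xYT with phagemid selection to an OD600 near 0.6, converting plate reader values to their cuvette equivalents. Dispense helper according to pfu = MOI × OD600 × 8 × 10⁸ × mL, where MOI is the number of infectious particles per cell. An MOI of 4 takes about 4 × 10⁹ pfu per well. Hold the block still for 30 minutes at 37 °C, shake for 90, and add concentrated kanamycin to 75 µg/mL for the night.

Experience varies between labs, and the tolerable dilution is unknown. Run a few clones through both programs first, digest particles from equal volumes with SDS and proteinase K, and compare them on a gel.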